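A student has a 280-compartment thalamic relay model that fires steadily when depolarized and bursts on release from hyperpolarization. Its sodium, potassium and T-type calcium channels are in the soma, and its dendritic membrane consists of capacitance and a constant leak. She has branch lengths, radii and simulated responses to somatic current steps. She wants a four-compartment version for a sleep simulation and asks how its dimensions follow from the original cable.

Somatic voltage depends on local currents and on current exchanged with the tree. When the tree generates its own spikes, the shortening caused by merging branches can erase a firing mode, and a long, thin, active link may be needed to restore separation. Here both modes arise in the soma. The dendrites only supply a load, so ordinary collapse applies.

A branch with radius rᵢ, length lᵢ and resistivity ρ has axial conductance πrᵢ²/(ρlᵢ). Parallel conductances add, so branches of similar length behave like one cylinder with radius

R = √(Σrᵢ²).

For unequal lengths, use an average that favors thicker branches:

L = Σ(lᵢrᵢ)/Σrᵢ.

Apply this to proximal, middle and distal groups, and attach the resulting chain directly to the unchanged soma.

Each cylinder has area 2πRL, so membrane has been lost by the factor

C = original dendritic area / Σ(2πRL).

Total capacitance and leak are proportional to area, so multiplying their dendritic densities by C restores both. She should finish by comparing input resistance, charging time, steady firing and rebound bursts with her saved responses.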